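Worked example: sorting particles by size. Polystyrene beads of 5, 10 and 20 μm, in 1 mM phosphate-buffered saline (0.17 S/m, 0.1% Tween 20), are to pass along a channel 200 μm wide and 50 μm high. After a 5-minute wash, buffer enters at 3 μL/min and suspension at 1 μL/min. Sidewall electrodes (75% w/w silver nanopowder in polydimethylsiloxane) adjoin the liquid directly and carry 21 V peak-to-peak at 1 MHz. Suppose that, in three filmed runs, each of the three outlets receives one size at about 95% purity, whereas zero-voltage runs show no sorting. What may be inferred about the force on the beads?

The electrodes touch a conductive liquid, so electrolysis or heating might move the beads by stirring it. At 1 MHz, however, electrode reactions and electro-osmosis are negligible, and the estimated warming is only a few degrees. Any resulting flow would also carry all three sizes much alike, which could hardly give 95% purity. The zero-voltage runs exclude sorting by flow or gravity alone.

We may infer a field-induced, size-dependent force, as expected for dielectrophoresis. Polystyrene is much less polarisable than this buffer, so the beads are repelled from strong-field regions. Theory makes the force proportional to radius cubed and drag to radius, giving sideways speeds of roughly 1:4:16 in the same field gradient.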